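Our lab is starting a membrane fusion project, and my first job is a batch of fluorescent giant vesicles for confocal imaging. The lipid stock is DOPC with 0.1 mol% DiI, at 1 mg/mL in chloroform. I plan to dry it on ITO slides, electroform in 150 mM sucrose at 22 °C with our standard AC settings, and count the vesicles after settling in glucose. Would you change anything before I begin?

Go ahead at 22 °C with your standard field. Swelling near 3 °C is needed for mixtures such as DOPE/DOTAP carrying about 5 mol% aromatic dye, where the dye promotes connections between bilayers at room temperature and probably stops them from separating. Your membrane is DOPC with only a trace of label. It is both fluid and lamellar on the bench, so there is no reason to cool it. Match the glucose osmolarity to the sucrose, let the vesicles settle for about half an hour, and count them as planned.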